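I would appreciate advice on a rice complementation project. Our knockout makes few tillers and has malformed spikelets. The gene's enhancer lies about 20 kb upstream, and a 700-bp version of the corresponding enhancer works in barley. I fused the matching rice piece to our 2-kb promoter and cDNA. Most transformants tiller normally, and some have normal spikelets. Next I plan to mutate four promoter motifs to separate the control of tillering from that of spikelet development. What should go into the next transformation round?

Use the next round to compare enhancer lengths before you commit to the four mutations. Your construct shows that the short piece can support some rescue, but its uneven spikelet rescue suggests that it has little capacity to spare. A motif that only assists spikelet development could then appear indispensable. Success in barley does not tell you how much flanking DNA the rice enhancer needs.

1. Amplify a fragment of several kilobases around the same core. About 2 kb of native sequence on each side is a reasonable first attempt. Keep the promoter, cDNA and vector unchanged.

2. Transform the knockout with the short and long constructs in parallel. Include empty vector transformants and wild-type plants that have been through the same tissue culture.

3. Define normal tillering and normal spikelets in advance. For each trait, calculate rescued independent transformants divided by all independent transformants scored. Do not pool the traits, because good tillering would conceal weak spikelet rescue.

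4. Choose the fragment that comes closest to wild type for both traits, and make all four mutations on it. This choice matters most, since adding more lines of a marginal construct only repeats its bias.

5. Score the mutated constructs beside their intact parent. Record whether spikelets form separately from whether they are normal inside, and confirm by dissection, so that partial development is not counted as absence.

6. If a mutation abolishes rescue of both traits, repeat it with a longer enhancer fragment. A trait that returns can develop without that motif.

7. Edit the motif in the native gene before describing it as absolutely required, because transgenes can overstate requirements.

Evidence for this length effect is narrow, and no particular size is established for your gene. Flanks might supply extra binding sites or better spacing, or yours might add nothing. Comparing the two lengths is how you find out.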